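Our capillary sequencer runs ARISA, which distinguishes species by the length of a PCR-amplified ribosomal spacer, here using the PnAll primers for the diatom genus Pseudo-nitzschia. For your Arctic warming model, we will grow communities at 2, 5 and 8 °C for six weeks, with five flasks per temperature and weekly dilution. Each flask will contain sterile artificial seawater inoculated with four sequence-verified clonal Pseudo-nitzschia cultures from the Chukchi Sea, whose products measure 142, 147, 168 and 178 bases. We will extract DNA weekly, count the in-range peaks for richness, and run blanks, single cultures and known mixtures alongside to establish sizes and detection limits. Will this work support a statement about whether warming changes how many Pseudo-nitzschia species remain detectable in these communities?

Counting peaks would underestimate richness if two species gave products of the same length, as can happen in natural Pseudo-nitzschia assemblages. These flasks, however, contain only four verified clones in sterile medium. Their closest products, at 142 and 147 bases, are five bases apart, and capillary electrophoresis resolves about one base at this size. No unknown species is present to share a peak, so each loss should be seen separately.

The count could instead be inflated if one clone produced several peaks through spacer variants or PCR artefacts. The single cultures will display any such pattern and tie it to its source, while the blanks will expose contamination. Six weeks of clonal growth is very unlikely to generate an abundant new length variant.

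Ribosomal copy number and amplification efficiency differ among species, so a rare clone could drop below detection while still alive. That would undermine a claim about extinction or exact proportions. The stated outcome is detectability, though, and the known mixtures establish what that threshold means against a background of the other clones.

DNA from dead cells could work in the opposite direction, preserving a peak after a population has collapsed, especially in the coldest flasks. That DNA is not replenished, so it falls with every dilution as well as through decay. The same dilution applies to living cells, which offset it by growing. Any lingering signal should therefore fade across the weekly samples, and is more likely to delay a recorded loss than to create a lasting temperature difference. Five independent flasks per temperature allow consistent losses to be distinguished from chance events in one flask, and retention of all four species everywhere would also be an interpretable result.

Yes, the work can support a statement about whether warming from 2 to 8 °C changes the number of detectable species in these assembled communities over six weeks. Confidence in the method for that purpose is high, and it should go ahead as planned.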